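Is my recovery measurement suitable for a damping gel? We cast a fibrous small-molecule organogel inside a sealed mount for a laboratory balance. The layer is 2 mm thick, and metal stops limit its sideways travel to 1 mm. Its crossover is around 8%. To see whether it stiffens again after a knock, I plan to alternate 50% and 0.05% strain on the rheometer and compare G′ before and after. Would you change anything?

Go ahead as planned. You would need amplitudes of several hundred percent if the gel were going to be smeared into a film, since fibre networks that mend after gentle yielding may barely mend after that. Yours is cast in place, and the stops cap its strain at 1 mm over 2 mm, which is the 50% you chose.

Check that 0.05% lies in the linear range, obtain a steady starting G′, and run three or four identically timed cycles. Give each recovered modulus as a percentage of that starting value, stating the strain and durations.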